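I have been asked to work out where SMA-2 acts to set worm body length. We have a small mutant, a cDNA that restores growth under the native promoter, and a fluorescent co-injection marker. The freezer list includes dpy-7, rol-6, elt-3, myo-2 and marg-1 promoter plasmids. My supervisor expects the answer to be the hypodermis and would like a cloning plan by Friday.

Use elt-3 as the first hypodermal driver, and plan co-injections from the start. I am passing over rol-6 and dpy-7 because they can be active in the hypodermis and still leave a Smad mutant short. A negative from either could make me discard the right tissue.

I will put the same cDNA behind elt-3, myo-2 and marg-1, and confirm that our allele is null. My mixes will be the native construct, elt-3 alone, each pharyngeal driver alone, the pharyngeal pair, and that pair plus elt-3. Even if the hypodermal construct does nothing by itself, extra growth over the pair would suggest a hypodermal contribution.

Each mix needs several lines, founded from fluorescent larvae so that I do not select for size. I will measure synchronized worms at 96 hours at 20°C, then near 120 hours when all are laying. Percentage gain is 100 × (transgenic mean / non-transgenic sibling mean − 1). I expect only partial rescue from elt-3.

This preference is provisional, since dpy-7 has worked in some hands. A parallel dpy-7 construct will check it in ours.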